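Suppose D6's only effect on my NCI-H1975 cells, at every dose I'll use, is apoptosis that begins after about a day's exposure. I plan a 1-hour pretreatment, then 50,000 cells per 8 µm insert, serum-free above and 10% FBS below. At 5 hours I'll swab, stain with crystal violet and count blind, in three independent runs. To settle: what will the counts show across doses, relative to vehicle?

A treated cell spends its first hour in D6, is transferred to the insert, settles and attaches, and then crawls through a pore towards serum. When it is stained, about six hours have passed since it first met the drug, plus some handling time. Whether D6 is washed out or remains present, apoptosis is still roughly eighteen hours away.

The main risk is that dying cells would fail to attach or crawl, mimicking inhibited migration. That would require death to begin about four times sooner than stated. Detachment and five hours without serum above the membrane are mild stresses for this line, are shared by vehicle cells, and are unlikely to produce such an acceleration. Since apoptosis is stipulated to be the only effect, there is no earlier change in adhesion or motility to consider.

A second risk is that five hours allows too few cells to cross. Only a fraction will, but 50,000 motile cells facing a serum gradient should give countable numbers. A low yield would reduce precision equally across doses, without creating a trend.

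The counts should therefore be about the same as vehicle at every dose, near 100% within ordinary run-to-run scatter, with no dose response. The cells are counted while still alive and moving normally. A reproducible fall would indicate an additional early effect of D6, contrary to the supposition.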